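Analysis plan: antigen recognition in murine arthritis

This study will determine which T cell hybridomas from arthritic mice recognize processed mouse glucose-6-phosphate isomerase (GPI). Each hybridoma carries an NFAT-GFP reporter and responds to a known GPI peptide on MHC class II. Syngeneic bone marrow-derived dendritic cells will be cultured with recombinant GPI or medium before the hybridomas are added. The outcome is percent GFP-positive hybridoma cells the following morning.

**Rationale.** Fold change over medium will not be grounds for exclusion. Dendritic cells express GPI and may present it unaided, so an autoreactive hybridoma could be strongly activated in both conditions.

**Required conditions.** Medium wells and GPI wells will each be tested with class II-blocking antibody and with isotype, at 10 µg/mL. Syngeneic monocytes will be run in parallel because they may give lower baselines. Controls will include hybridoma alone, cognate peptide and an irrelevant hybridoma.

**Contrasts.** We will report two differences per hybridoma and presenter, with thresholds based on replicate variation and the irrelevant hybridoma:

- A = GPI − medium.
- B = medium with isotype − medium with blockade.

**Classification.** A positive, blockable A will indicate recognition of added protein. A large B will indicate possible endogenous presentation, and that hybridoma will be retained and assessed for A on monocytes. Signal without presenters will be considered tonic. Poor processing will be proposed only for peptide responders with low baselines, when loaded cells activate another hybridoma.

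**Limitations.** Evidence for baseline activation is sparse, and blockade identifies no peptide. Attribution to cellular GPI will require knockdown in the presenters.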